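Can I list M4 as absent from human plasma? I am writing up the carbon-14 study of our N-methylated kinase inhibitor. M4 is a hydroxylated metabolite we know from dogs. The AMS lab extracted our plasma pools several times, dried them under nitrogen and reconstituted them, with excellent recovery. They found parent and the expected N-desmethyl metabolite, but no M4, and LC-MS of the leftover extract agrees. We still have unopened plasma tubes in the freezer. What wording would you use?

For now, use "not detected in processed extracts," and analyze those unopened tubes before saying more.

Your two detectors examined the same material, so both would miss anything destroyed in preparing it. If M4 is hydroxylated on the N-methyl group, it can release formaldehyde and become your desmethyl metabolite. A label elsewhere in the molecule is still recovered, and it lands in a peak you expected anyway. Nothing would look wrong.

First, protect those tubes from pooling or unnecessary thawing. Write down every metabolite seen in vitro, in animals or in previous clinical samples, and what each could decay into. Include the hydroxylated precursor of any circulating glucuronide as a possibility.

Next comes the experiment that matters most. Thaw aliquots spanning the profiled times, do a single cold protein precipitation, and inject promptly without drying down. Use high-resolution LC-MS, with the AMS extract in the same run. Search your whole list, including parent +15.995 Da and parent −14.016 Da, and check hits by retention time and fragmentation.

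Compare M4-to-parent signal ratios. If M4 appears in the quick preparation and vanishes in the long one, its absence is an artifact. To learn whether it becomes the desmethyl compound, add M4 standard or an incubate containing it to blank plasma and try both procedures.

If you have validated assays, also divide assay AUC by radioprofile AUC over matching times, once for desmethyl and once for parent. A clearly smaller value for desmethyl suggests that its radioactive peak is inflated. Matching values won't clear you, since conversion could be minor or happen in the assay too.

Should M4 turn up only in fresh plasma, call it "circulating but unquantified" and note that the desmethyl figure may include it. Putting a number on it takes a calibrated assay with stability controls, because compounds ionize differently.

The precedent here is just one drug, with the damaging step unidentified, so let your own comparison decide.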